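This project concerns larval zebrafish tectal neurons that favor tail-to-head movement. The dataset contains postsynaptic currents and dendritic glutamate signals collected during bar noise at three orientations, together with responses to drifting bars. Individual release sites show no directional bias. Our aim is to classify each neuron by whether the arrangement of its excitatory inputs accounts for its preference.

Postsynaptic maps arise from many overlapping inputs responding to each bar, so individual field shapes are lost. Since size, orientation and surround differences can nearly rival kinetics, classification will rest on single-site maps.

We will average each site's signal by bar position in 20 ms bins, reading kinetics centrally, width at half maximum, surround from the flanks and elongation across orientations. Each measure will be regressed on tail-to-head position, grouped by neuron and larva. Detectability under imaging noise is unestablished, so a positive classification will require split-half agreement and successful prediction of held-out motion from summed sites.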